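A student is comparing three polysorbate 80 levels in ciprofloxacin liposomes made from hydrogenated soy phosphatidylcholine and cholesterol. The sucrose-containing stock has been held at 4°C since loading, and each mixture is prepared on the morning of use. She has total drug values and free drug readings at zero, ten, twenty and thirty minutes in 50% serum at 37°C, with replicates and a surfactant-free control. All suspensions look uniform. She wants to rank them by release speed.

Drug leaves a vesicle at a rate set by membrane permeability and the dissolved concentration inside. Freezing would complicate this comparison. It crystallizes encapsulated ciprofloxacin, roughly halving release, and polysorbate 80 can agglomerate the lipid during freeze-thaw even with sucrose. Frozen work would call for polysorbate 20 or Brij 30, which then mainly add a burst.

This stock has stayed at 4°C, and the mixtures are used the same day. There is no freezing step to cause either problem, so she can keep polysorbate 80 and do the ordinary calculation.

1. Let T be total drug concentration and C(t) be free concentration, corrected to the same dilution. The percentage outside the vesicles is R(t) = 100 × C(t)/T. Calculate it for every reading.
2. At the start, R0 is already outside. The percentage available for release is therefore 100 − R0. Record both for each mixture.
3. Drug is conserved, so any gain outside is a loss from inside. By time t, that transfer amounts to R(t) − R0.
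4. Divide the transfer by the amount available. The percentage of encapsulated drug released is E(t) = 100 × (R(t) − R0)/(100 − R0).
5. Calculate E(t) separately for each replicate, then plot the mean and spread against time. A steeper rise means faster release.
6. Subtract the surfactant-free control's E(30) from each mixture's E(30). With buffer, serum and temperature matched, the difference estimates the surfactant's effect over thirty minutes.
7. Rank the mixtures by that difference, checking that the earlier points agree. Leave mixtures unranked where replicate scatter is too large to distinguish them.

A consistently higher curve can be read as faster release from the liquid formulation. She can choose the level closest to her target and continue preparing it as before, without a freezing screen or a change of surfactant.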